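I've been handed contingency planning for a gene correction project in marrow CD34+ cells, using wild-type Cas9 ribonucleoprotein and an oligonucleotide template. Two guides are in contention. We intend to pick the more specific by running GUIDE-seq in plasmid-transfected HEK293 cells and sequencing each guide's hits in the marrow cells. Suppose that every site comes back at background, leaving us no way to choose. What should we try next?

I could ask for more reads, but I'd still be searching only the places picked out by a different experimental system. When a model supplies the candidates, an empty result in the real material has two explanations: nothing is happening above the detection limit, or the model pointed to the wrong places. Staring harder at those places won't reveal events elsewhere.

Our pointer is tag capture in HEK293, which can pass over uncommon breaks. Marrow cells may also order the sites differently, with chromatin, repair and delivery as possible reasons. A tie could therefore hide off-target editing by either guide, and we might advance the worse one believing that both were clean.

So the next move is to widen the panel, since sites found only by prediction can be edited in primary cells when every GUIDE-seq hit is negative. For each guide I'll search the genome with COSMID, accepting three mismatches or fewer in the 19 PAM-proximal bases, and combine that list with the hits. We'll deep-sequence all of them in marrow cells at the intended dose, against matched controls, and verify weak positives in independent donors, including a patient if possible. If both guides have edited sites, I'll try high-fidelity Cas9 and resequence those sites, checking that on-target indels, template integration and viability hold up.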